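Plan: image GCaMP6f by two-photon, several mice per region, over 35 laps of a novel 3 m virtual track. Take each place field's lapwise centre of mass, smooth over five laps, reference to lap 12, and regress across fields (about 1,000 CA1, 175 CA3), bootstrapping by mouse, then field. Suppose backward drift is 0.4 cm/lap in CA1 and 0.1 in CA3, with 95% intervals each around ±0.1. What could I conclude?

The quantity to test is the difference between the slopes, which is 0.3 cm/lap. Treating the regional estimates as independent, their uncertainties combine in quadrature to roughly ±0.14, giving a 95% interval of about 0.16 to 0.44 cm/lap.

Could having only 175 CA3 fields against 1,000 in CA1 produce that gap? A smaller sample makes a slope less precise, but does not systematically flatten it, and that imprecision is already included in the intervals. Resampling mice before fields also allows for fields from one animal being alike. For chance to explain the result, the difference would have to be off by about four standard errors, so the unequal counts do not change the reading.

Referencing to lap 12 sets each field's zero without altering its slope, and five-lap smoothing preserves a steady trend. Over 35 laps, the fitted rates amount to roughly 14 cm in CA1 and 3 to 4 cm in CA3. The CA1 interval, about 0.3 to 0.5 cm/lap, is well clear of zero, whereas the CA3 interval runs from about zero to 0.2.

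I could conclude that CA1 fields shift backward on average during these laps of a novel track, and do so faster than CA3 fields by about 0.3 cm/lap. CA3 fields, on average, are either stable or drifting backward slowly.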